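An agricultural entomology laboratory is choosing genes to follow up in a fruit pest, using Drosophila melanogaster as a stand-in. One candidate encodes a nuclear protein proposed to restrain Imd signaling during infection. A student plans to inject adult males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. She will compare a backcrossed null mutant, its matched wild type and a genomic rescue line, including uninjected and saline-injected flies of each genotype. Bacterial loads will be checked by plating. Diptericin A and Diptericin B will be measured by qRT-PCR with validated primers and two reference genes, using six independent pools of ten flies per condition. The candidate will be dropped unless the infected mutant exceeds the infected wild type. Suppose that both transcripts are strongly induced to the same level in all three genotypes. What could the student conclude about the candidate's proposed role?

Ten thousand Providencia rettgeri delivered into the body cavity is a powerful stimulus. These bacteria multiply in the fly and release the kind of peptidoglycan that activates Imd signaling, so at six hours the Diptericin genes may be transcribed about as fast as the fat body can manage. We need to ask whether losing a restraining protein would be visible under those conditions.

Several explanations for a misleading tie are already covered. Backcrossing and the rescue line make a compensating background difference unlikely, and a null allele leaves no residual activity to hide a phenotype. Plating would reveal whether the mutant had produced the same response from fewer bacteria. Validated primers, two reference genes and six independent pools should expose a large difference, although the confidence interval may still allow a modest one.

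None of these controls shows that the wild type had room to respond more strongly. Imagine that the protein halves the signal reaching the Diptericin promoters, but that even half is enough to activate them fully. Mutant, wild type and rescue would then look identical despite a real inhibitory role. Agreement between the two transcripts offers little reassurance, because both depend on Relish and could reach a ceiling together. Likewise, a protein that helps shut the response down might have no visible effect while expression is still rising.

The uninjected and saline-injected flies are useful here because they sit well below any ceiling. Higher expression in the mutant, corrected by the rescue, would support a restraining role. Equal expression would leave the question open, since the protein might act only once infection is under way.

The student could therefore conclude, given similar bacterial loads, that the candidate has no detectable effect on these transcripts at this dose and time. We can be confident that this falls short of rejecting its proposed role, even though saturation is only a plausible risk. She should keep the candidate for one more comparison, using a dose of heat-killed bacteria that gives clearly submaximal induction in wild type and sampling at six hours and again during the decline. If the genotypes still match, dropping it would be reasonable.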